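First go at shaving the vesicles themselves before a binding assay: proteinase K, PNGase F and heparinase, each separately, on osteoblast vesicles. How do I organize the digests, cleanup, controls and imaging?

Split one prep into equal aliquots, giving each enzyme a matched mock digest, and keep one untreated.

- Digest at 37°C: proteinase K at 20 µg/mL for 30 minutes, stopped with 1 mM AEBSF; PNGase F overnight under the supplier's native conditions, without detergent; heparinase I/III at 10 mIU/mL for two hours with calcium.
- Clean everything by size exclusion, then recount and dose by particle number.
- Process enzyme-only blanks and add them to mock vesicles to reveal carryover. Include a dye-only blank.
- Confirm shaving by surface epitope loss with syntenin preserved, glycoprotein band shifts, and 3G10 staining, respectively. Check size for aggregation.
- Leave imaging headroom to about five times mock, since heparan sulfate can hinder attachment and removing it can double fibroblast vesicle binding. This varies between systems, so check gain on your own pilot digests.
- Bind for an hour at 4°C, wash, fix and image at constant settings, repeating across three preps.

Use a luminal label, because proteinase K removes surface tags and mimics lost binding.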